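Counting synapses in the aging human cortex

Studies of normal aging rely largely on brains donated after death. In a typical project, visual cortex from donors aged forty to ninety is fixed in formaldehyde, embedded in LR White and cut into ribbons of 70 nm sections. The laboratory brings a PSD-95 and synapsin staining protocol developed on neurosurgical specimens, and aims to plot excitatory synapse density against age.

Reselect the PSD-95 clone whenever tissue history changes. The standard K28/43, dependable on surgical specimens, can leave autopsy sections nearly blank and mimic massive synapse loss. Its siblings K28/77, K28/74 and K28/37 label both materials.

Begin with K28/77. Because this advice rests on limited observations, run dilution series of the siblings on several study brains. Accept a clone whose puncta agree with an independent PSD-95 antibody, flank synapsin and usually extend through consecutive sections. Apply it at every age, and verify any decline with another accepted clone.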